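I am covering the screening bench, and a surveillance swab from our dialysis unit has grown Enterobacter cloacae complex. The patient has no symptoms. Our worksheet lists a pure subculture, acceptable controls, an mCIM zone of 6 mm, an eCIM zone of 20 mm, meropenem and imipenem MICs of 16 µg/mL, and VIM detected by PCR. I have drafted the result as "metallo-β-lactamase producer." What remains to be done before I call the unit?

Your draft is correct, and you can call now.

These disk tests can mislead when an isolate is carbapenem susceptible and has no carbapenemase gene to explain them. The suspension is so dense that a weak chromosomal serine enzyme can consume the meropenem. EDTA together with the drug may then suppress the susceptible cells, which looks like inhibition of a metallo-enzyme. With missing or conflicting MICs and gene results, you would leave the class unconfirmed while investigating.

Here, resistance to both carbapenems and the VIM gene agree with the eCIM, so proceed routinely.

1. Record the 6 mm mCIM zone as positive.
2. Subtract it from the eCIM zone. The increase is 20 − 6 = 14 mm, which meets the criterion of at least 5 mm.
3. Release "Carbapenem-resistant Enterobacter cloacae complex, VIM metallo-β-lactamase detected."
4. Notify the unit and infection prevention, and follow local rules for precautions and public health reporting. Carriers without symptoms can still transmit the organism.

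There is no reason to delay this report for relebactam testing or inoculum dilutions.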